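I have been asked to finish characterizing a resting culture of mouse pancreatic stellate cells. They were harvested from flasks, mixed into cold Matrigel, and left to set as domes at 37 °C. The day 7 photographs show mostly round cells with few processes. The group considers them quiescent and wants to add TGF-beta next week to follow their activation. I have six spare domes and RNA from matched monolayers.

Round stellate cells make me ask how the gel was set. In gelatin methacryloyl cured with the photoinitiator LAP and 405 nm light, even a supposedly gentle exposure can kill them, probably through radicals, and dying cells can pass for resting ones. There I would give 5 mM N-acetylcysteine for two hours before harvest and wash it out. That improves survival, leaves gelation intact, and lets networks form within a week.

These domes, though, set by warming. No photoinitiator generated radicals, so that injury cannot explain their appearance, and I have no reason to pretreat. Rounding is also a familiar response of stellate cells to soft basement membrane matrix. The group's reading is reasonable.

I will do the ordinary characterization. Three domes will go to routine live/dead staining, and three to RNA, so that I can compare ACTA2 and CTGF with the monolayers. Living cells with lower expression would support quiescence. The TGF-beta experiment can then proceed with vehicle controls and the same embedding procedure.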